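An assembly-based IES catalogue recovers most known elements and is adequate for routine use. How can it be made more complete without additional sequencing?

The best gain usually comes from remapping your existing reads and adding read-based calls, since assemblies drop or collapse IESs that individual reads still reveal. I would work in this order:

1. Map the germline-containing reads to the MAC reference and call insertions with ParTIES for Paramecium short reads, or BleTIES for long reads. Pool libraries from the same strain to help at poorly covered sites.
2. Reassemble locally around unresolved clusters of clipped reads, including their unmapped mates. Keep sites with supported junctions but incomplete inserts as partial calls, since long or repetitive IESs may never close with short reads.
3. For TA-bounded IESs, test rejected insertions and read-only sites as tandem pairs. Two IESs separated by one or a few retained bases align as one insertion and usually fail boundary filters. Look for two TA-bounded pieces, each reaching minimum IES length (about 26 bp in Paramecium), whose removal exactly restores the MAC sequence. Splits can fit by chance, so confirm with reads spanning the spacer and outer junctions.
4. Add the new IESs to a MAC-plus-IES reference and remap. This can expose adjacent or nested elements. Stop when a round adds few credible calls.
5. Use any public data from the same strain, especially from excision-defective cells such as PGM knockdowns, where IESs are enriched.

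Before merging, shift equivalent boundaries to one convention, or the same IES will be counted twice. Record each call's evidence, and compare the additions with the established set for length distribution and, where applicable, TA boundaries and end consensus. A weakening signal suggests that you are adding noise. PCR on ten to twenty additions provides a useful spot check.

Keep the present catalogue as the core set for routine work, with additions as a labelled extension. IESs within regions missing from the MAC reference will remain hard to recover this way.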